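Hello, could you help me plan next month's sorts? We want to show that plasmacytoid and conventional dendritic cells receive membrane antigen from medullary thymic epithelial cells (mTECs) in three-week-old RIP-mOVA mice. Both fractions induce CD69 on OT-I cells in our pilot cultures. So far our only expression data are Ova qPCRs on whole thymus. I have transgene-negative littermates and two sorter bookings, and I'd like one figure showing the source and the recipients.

Build the figure around whether your presenting cells contain sense Ova RNA. In your line, ordinary qPCR will probably light up several antigen-presenting subsets, including dendritic cells. RIP-OVAhi gives signal solely in mature mTECs, but neither that shared promoter nor stromal tolerance in chimeras establishes restriction in your mice. Standard cDNA can include antisense transcripts, potentially making an entire population look like a source.

1. **Survey broadly at the first booking.** Collect mature and immature mTECs, each dendritic subset, B cells and macrophages, with littermate equivalents as negatives. Measure plasmacytoid cells separately, as I can't predict their result. Hold back RNA for step 3.
2. **Assess carryover.** For Ova and Epcam, calculate ΔCt against a housekeeping gene, subtract the mature mTEC ΔCt, and take 2^(−ΔΔCt). Ova well above Epcam argues against stray epithelium. High purity, DNase and empty no-RT wells leave antisense untested.
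3. **Separate the strands.** Give this priority if RNA is scarce. Use only the reverse primer in one reverse transcription to capture sense, and only the forward primer in another to capture antisense. A third, with enzyme and no primer, measures self-priming. Substantial background calls for tagged primers.
4. **Count copies.** Read sense (S) and antisense (A) from standard curves, subtract background, and plot S and S/(S+A) by population. This is a reasoned precaution, so first confirm its specificity on known single-strand RNAs.
5. **Look in tissue.** Hybridize for sense Ova with epithelial and dendritic markers. Labelling is reportedly limited to sparse medullary cells, but check your own sections.
6. **Test presentation at the second booking.** Add no peptide. Call a subset a recipient only if it stimulates OT-I while lacking sense transcript.

True dendritic expression hasn't been excluded. If you find sense RNA or cannot resolve the strand, the antigen could be made or acquired. RIP-OVAhi would then be cleaner, though you would be studying secreted antigen.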